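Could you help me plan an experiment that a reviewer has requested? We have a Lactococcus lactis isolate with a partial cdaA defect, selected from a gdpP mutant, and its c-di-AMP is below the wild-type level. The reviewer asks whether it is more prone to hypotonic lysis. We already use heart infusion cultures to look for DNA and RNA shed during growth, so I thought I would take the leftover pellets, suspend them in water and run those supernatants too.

Keep heart infusion for lysis during growth, but raise fresh cells for the water challenge. Pellets from heart infusion or GM17 can be fairly resistant even when the strain is defective, so your shortcut risks a false negative.

1. Prepare GY broth with 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4 per liter. Using this without NaCl is the decisive step.
2. Subculture both strains from GM17 starters at 1:100, and grow at 30°C to an OD600 around 0.5.
3. Grow additional mutant cultures with 0.05 to 0.2 M NaCl solely to demonstrate rescue. Their protection survives washing.
4. Harvest 1.5 mL. Rinse with 0.1 M potassium phosphate containing 10 mM MgSO4 at pH 6.5, then with tenfold-diluted buffer.
5. Suspend in 100 µL water, immediately spin for 3 minutes at 17,000 × g, and run 20 µL on agarose.

Look for the heaviest bands from the unsalted mutant. The medium effect is thinly documented and its cause is uncertain, so run your leftover pellets alongside to check it in your isolate.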